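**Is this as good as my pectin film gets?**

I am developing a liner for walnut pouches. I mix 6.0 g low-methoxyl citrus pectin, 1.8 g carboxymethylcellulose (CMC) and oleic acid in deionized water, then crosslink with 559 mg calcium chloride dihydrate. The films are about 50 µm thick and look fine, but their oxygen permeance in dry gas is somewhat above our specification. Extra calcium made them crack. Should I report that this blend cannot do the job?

**Best answer**

That report would blame the polymers for a limit that may come from your salt. Even at a fixed calcium dose, the counter-ion affects the barrier.

Calcium links pectin through ionized carboxyl groups, whose fraction is roughly 1/(1 + 10^(3.5 − pH)). Chloride pulls an unbuffered blend down to around pH 3.5, leaving half of them protonated. Weakly basic acetate or propionate lifts it to 4.4–4.8, where about nine in ten or more are ionized. That is probably why these salts let less oxygen through at similar strength.

1. Replace the chloride mole for mole. Your dose is 3.8 mmol calcium, so weigh about 708 mg anhydrous calcium propionate, which also discourages mold. Failing that, use 669 mg calcium acetate monohydrate.
2. Dissolve your pectin in 100 mL water at 80 °C and add the oleic acid. Dissolve the CMC in 50 mL at 70 °C, and blend both at 75 °C.
3. Trickle in the salt, dissolved in 50 mL water, while stirring hard. Keep stirring at that temperature for half an hour.
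4. Cool to room temperature and look for a pH of 4.4–5.0.
5. Expect a liquid up to twice as viscous as before. If it will not pour, use a blade set to 1.2 mm. Dry for 18 hours at 40 °C.
6. Test several films beside fresh ones from your chloride recipe, comparing permeance multiplied by thickness.

Do that last step at the pouches' real humidity, because laboratories have had mixed results and the support comes from dry conditions. Any gain from the salt alone is likely to be under sixfold, and the liner will still be a poor moisture barrier.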